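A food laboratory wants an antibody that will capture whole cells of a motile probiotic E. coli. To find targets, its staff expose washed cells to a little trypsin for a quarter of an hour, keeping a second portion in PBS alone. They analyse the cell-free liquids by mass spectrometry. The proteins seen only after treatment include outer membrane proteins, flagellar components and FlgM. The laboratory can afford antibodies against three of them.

An antibody can capture a cell only if its target stays attached, and this list does not establish attachment. Washed cells may yield almost no soluble exported protein in buffer, yet yield it readily with trypsin. The protease may increase export, free cell-associated protein or improve recovery through filtration. Secreted proteins therefore survive subtraction of the control.

First, make sure both liquids were digested with fresh trypsin for about 20 hours, so that incomplete digestion is an unlikely reason for absence. Next comes the decisive step: assign every hit to the anchored, secreted or cytoplasmic class from its known biology before comparing treatments. Assess lysis in each sample using ribosomal proteins and elongation factor Tu, and see whether the candidates follow them.

Choose the three targets from the anchored class. List FlgM separately as showing protease-dependent recovery, even if its control is completely blank.

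This expectation rests on limited Salmonella evidence and extends to E. coli by their similar export machinery. Immunoblots of pellets and supernatants from both treatments can check release in your own strain.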